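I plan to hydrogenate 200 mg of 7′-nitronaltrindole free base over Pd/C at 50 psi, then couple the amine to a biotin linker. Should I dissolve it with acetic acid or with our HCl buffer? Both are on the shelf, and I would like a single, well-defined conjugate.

You are treating the acid as a bystander, but it will share an active catalyst with a molecule that has several reactive sites. Conditions chosen for one group can alter another. In DNA footprinting, for instance, reactions meant for guanine and adenine also cut at the thymine substitute aminoallyl-dU, for unknown reasons.

Your electron-rich phenol ring may be similarly exposed. Despite the reducing conditions, hydrogenation in HCl buffer can give a monochlorinated amine, probably substituted on that ring. Its extent and mechanism are unknown, but it could couple too, giving you two conjugates.

Use acetic acid. Check the crude by positive-ion LC-MS, where the target is 430.21. Before calling any byproduct over-reduced, look 34 Da higher for 464.17, with a partner at 466.17 one-third as intense, and remove any such material before coupling.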